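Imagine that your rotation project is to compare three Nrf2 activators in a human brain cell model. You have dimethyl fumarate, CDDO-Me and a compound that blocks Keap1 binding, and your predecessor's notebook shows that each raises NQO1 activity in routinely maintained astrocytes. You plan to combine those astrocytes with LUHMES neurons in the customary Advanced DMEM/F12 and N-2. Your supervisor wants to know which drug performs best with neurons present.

What should you expect? Quite possibly a three-way tie at no induction. All three drugs release Nrf2 from Keap1's control, and that medium can already drive the astrocytes' response about as high as it goes. Divide by vehicle and you erase the clue.

You will be tempted to add wells, but you would only measure a ratio of one more precisely. You might blame cAMP, GDNF or the neurons, but the baseline climbs without any of them. Change the base first.

So your first plate holds only astrocytes, in maintenance medium, the customary medium and Neurobasal with B-27. Give each vehicle or 10 nanomolar CDDO-Me, wait thirty hours, and read NQO1 in the linear range. Ask how far each vehicle sits above maintenance vehicle, and how far the drug lifts it further. You want an unchanged baseline and an intact lift. Use Nrf2 knockdown to check any rise.

Neurobasal is your best bet, though the evidence is modest and comes from astrocytes alone. Show that your neurons differentiate and your co-cultures respond in it, and then compare the drugs.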